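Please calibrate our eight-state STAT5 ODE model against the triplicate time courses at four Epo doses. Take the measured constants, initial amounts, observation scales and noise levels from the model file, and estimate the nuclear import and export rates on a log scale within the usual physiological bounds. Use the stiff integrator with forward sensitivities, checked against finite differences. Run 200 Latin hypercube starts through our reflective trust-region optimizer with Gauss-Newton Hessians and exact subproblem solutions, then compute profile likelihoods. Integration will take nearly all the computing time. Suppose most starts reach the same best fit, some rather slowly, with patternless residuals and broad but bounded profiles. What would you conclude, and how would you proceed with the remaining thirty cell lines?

With only two free parameters, 200 starts cover the space densely, so if most agree I have little reason to suspect a better optimum elsewhere. The slow runs could suggest faulty gradients, but the finite-difference check argues against that. More likely they are crossing a shallow valley, where the Gauss-Newton approximation misses some curvature, which fits the broad profiles. Another Hessian scheme might save iterations, but it would reach the same answer, and cheaper subproblem solutions would save almost nothing when integration dominates.

Patternless residuals give me no reason to enlarge the model. Provided the profiles cross the confidence threshold before reaching the imposed bounds, both rates are identifiable, though imprecise. More optimization will not narrow them, and the intervals are conditional on everything I fixed.

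That condition matters more when I move to other cell lines. They may differ in receptor abundance, total STAT5, compartment volumes and measurement scale as well as in transport. If I reuse this model file unchanged, import and export are the only quantities free to absorb those differences. I would risk reporting altered transport in a line that merely has a larger nucleus or a different signal gain, possibly with a good fit. I cannot tell from the request whether each line has its own measurements.

I would accept this calibration and run the same procedure on the remaining thirty, first confirming that each file holds that line's own constants, initial amounts, scales and noise levels. Where those values are borrowed, an apparent difference in transport remains provisional. Each rate would be reported with its profile interval, and I would leave the optimizer alone.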